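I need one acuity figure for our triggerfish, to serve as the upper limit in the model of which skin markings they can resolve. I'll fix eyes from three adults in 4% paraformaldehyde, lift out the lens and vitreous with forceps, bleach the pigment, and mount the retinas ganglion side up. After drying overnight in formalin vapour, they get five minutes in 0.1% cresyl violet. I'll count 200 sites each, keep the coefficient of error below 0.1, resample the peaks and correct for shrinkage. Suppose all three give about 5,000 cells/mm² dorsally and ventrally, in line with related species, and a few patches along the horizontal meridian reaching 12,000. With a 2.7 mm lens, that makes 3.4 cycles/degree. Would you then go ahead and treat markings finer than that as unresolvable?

The conversion is sound. Taking 2.7 mm as the lens diameter and a typical focal length of 2.55 radii, one degree spans about 0.060 mm of retina, and 12,000 cells/mm² gives roughly 3.4 cycles/degree. Shrinkage is corrected, and 200 sites with peak resampling should characterise whatever is visible. Counting displaced amacrine cells would inflate the estimate, which is tolerable for an upper limit. Optical blur and neural pooling would likewise leave real acuity below that limit.

The damaging error would be missing cells at the peak, so the figure depends on the stain revealing the whole ganglion cell layer where it is densest. That has not been measured. Forceps can leave a film of vitreous or pull away inner retina, and five minutes of cresyl violet on a dried mount may not reveal deeper cells where they lie in several tiers. Agreement with related species dorsally and ventrally validates only the thin, easy regions. Three fish prepared identically could share the same loss, and a small coefficient of error describes precision rather than completeness. Resampling would simply recount the same visible cells.

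The pattern adds to the concern. A few high patches along the horizontal meridian could be real specialisations, but they could also be the best-stained fragments of a continuous, denser streak. Undercounting is only a risk on this evidence, yet its effect would matter. Acuity scales with the square root of density, so a true peak twice as high would give about 4.8 cycles/degree, and the model would dismiss markings the fish might see. An independent view through the depth of the layer would distinguish these readings cheaply.

Markings finer than 3.4 cycles/degree should not yet be treated as unresolvable. Reserve one fellow eye, leave its vitreous in place, and cut transverse sections through the meridian and the dorsal retina for nuclear staining and disector counts. If the meridian to dorsal ratio is near the wholemount value of 2.4, adopt 3.4 cycles/degree. If it is clearly higher, derive the limit from the section counts. Confidence is high that this check is needed, though the original figure may survive it.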